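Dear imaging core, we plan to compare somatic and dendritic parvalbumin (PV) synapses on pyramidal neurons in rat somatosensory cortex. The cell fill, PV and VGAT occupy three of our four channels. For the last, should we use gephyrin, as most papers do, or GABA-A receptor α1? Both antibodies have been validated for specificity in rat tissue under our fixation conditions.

The usual concern would be whether the antibodies work in rat, but your validation covers that. What matters more is that the fourth channel alone can disqualify a contact. If a required feature is scarcer in one location, filtering on it creates an anatomical difference. In sorting zebrafish heart cells, for example, rejecting everything with a muscle signal also removes true surface cells from the ventricle.

Your vulnerable location may be the soma. In mouse barrel cortex, gephyrin is undetectable at up to a third of somatic PV synapses, versus about a tenth of dendritic ones. We suspect that it would understate somatic input in rat too, though that needs testing.

Choose α1, and score VGAT-positive PV boutons within 0.15 µm of a receptor punctum on the filled cell. Its coverage isn't guaranteed, so reserve tissue for correlative electron microscopy and measure the missed fraction in each compartment. Report total and receptor-confirmed contacts for both.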